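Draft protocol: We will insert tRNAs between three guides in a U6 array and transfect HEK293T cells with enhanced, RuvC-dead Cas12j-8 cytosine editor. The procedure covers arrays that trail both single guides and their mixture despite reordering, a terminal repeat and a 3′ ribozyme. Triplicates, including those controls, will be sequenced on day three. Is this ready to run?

Comments: Adding parts to replace a lost activity is premature when the only evidence of need comes from purified protein. Cas12j needs RuvC to process arrays in vitro, but plain arrays can inexplicably match single guides in these cells, and reportedly work without a ribozyme. Hence one starts bare.

This protocol, however, admits only arrays that underperform in cells after the simpler changes. Internal processing elements are the appropriate next attempt, although success isn't assured. Proceed as drafted.

1. Insert the two tRNAs, about 140 bases in total, and verify the plasmid.
2. Transfect array and controls with equal editor and total guide DNA.
3. Compare editing at the same base at each site.
4. Adopt the new array if it matches the mixture within replicate variation.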